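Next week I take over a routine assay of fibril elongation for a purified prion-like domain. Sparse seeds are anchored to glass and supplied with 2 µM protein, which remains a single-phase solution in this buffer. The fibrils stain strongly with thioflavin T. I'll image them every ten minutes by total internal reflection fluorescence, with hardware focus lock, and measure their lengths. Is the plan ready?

Focus drift is the standard worry, and the lock covers it. I pause instead at judging a structural change from stained images, which can fail when the starting objects already shine. Condensates glow from birth and can, for unknown reasons, look unchanged while amyloid forms. Timing their conversion takes a bulk half-time and electron microscopy.

But that trap needs glowing droplets whose appearance stands in for fibril growth, and a single-phase solution has none. I'll be watching the fibrils themselves lengthen against a dim background.

The plan can run as written. I'll trace well-separated fibrils through successive frames, plot length against time, and report the spread of elongation rates.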